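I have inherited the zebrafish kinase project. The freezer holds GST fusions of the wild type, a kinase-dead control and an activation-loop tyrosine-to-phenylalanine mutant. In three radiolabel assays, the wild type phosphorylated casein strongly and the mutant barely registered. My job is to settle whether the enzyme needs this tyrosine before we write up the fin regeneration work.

My first instinct is to repeat the assay with ATPγS, but that would only ask the same construct again. A conservative mutant can be nearly dead on GST and active on MBP while wild type works on both, so my healthy positive control does not clear the tag.

The effort should go into recloning. I will prepare all three proteins with each tag in parallel and remove the tag from a portion of each. Then I will measure autophosphorylation and casein phosphorylation at equal kinase molarity, within the linear range. For every format I need (mutant rate − dead rate) / (wild-type rate − dead rate), with independent preparations to show the scatter.

If that stays near zero throughout, I can write "required in vitro." If activity always survives, phenylalanine is tolerated. If formats disagree, I will report construct dependence and examine aggregation, stability and loop phosphorylation. Even cleaved protein could retain folding problems from expression.

There is little evidence on how often tags change the answer. For now, my notes will say "nearly inactive as a GST fusion, provisional."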